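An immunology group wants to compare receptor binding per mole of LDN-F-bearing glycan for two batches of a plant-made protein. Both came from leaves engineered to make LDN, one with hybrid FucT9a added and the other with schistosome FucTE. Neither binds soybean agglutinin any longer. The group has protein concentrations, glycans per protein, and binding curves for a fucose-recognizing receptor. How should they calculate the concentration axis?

The required concentration is protein molarity × glycans per protein × f, where f is the fraction bearing LDN-F.

To find f, consider single-antenna glycans. Let u be the fraction with unfucosylated LDN, g the fraction with fucosylated terminal GlcNAc, and t the remainder, including truncated forms. Then f = 1 − u − g − t. The lectin needs exposed GalNAc, so lost binding suggests only that u is small. Setting f to one assumes that g and t vanish too. Yet g can be substantial with FucT9a, while FucTE gives mostly LDN-F. Evidence for this balance is narrow, so measure each batch.

Combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion removes unfucosylated antennae and spares both fucosylated products, which differ by one GalNAc, or 203 Da. Therefore, record spectra of PNGase A-released glycans before and after digestion, checking completeness with a control lacking added fucosyltransferase. Then f is approximately the summed LDN-F intensity divided by total glycan intensity after digestion, and g follows likewise.

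Rescale each axis with its own f. Report g beside each curve, because that product could also bind the receptor, which rescaling cannot correct.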